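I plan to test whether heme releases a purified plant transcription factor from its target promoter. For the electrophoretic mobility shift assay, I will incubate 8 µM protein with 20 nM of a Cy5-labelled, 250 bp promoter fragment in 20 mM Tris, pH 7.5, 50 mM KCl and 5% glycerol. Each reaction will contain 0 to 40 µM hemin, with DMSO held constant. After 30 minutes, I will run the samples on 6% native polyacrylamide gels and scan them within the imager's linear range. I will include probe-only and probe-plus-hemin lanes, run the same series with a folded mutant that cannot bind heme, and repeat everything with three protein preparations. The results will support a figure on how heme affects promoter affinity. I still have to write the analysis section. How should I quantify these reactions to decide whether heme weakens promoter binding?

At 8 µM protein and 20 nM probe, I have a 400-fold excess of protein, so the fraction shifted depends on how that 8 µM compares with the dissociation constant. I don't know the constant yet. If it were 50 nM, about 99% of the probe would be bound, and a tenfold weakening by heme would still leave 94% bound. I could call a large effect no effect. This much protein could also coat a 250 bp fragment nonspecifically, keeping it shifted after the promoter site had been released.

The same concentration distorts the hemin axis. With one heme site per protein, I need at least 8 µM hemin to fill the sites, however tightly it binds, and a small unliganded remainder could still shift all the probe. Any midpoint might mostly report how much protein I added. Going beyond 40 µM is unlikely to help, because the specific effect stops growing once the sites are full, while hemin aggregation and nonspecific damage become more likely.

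Titrating protein downward at fixed hemin addresses both problems, but what will I count as bound? So much protein on long DNA in low salt could form aggregates that never enter the gel. If heme merely kept the protein soluble, free probe would rise with no change in promoter affinity. The mutant would not expose this, because solubilization and release would both require heme binding.

I need to know where any freed probe came from. I will scan the wells too, and measure free probe, discrete complex, smear and well signal separately. I will divide each by the total in the matching protein-free lane, since normalizing within a lane would hide lost precipitate, and report the remainder as missing.

I will claim weaker binding only if soluble complex falls and its loss accounts for the gain in free probe. If the complex holds steady while well or missing signal falls, I will suspect solubilization. In that case, I will spin out the precipitate and measure dissociation constants in solution, with and without hemin, before saying anything about affinity.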